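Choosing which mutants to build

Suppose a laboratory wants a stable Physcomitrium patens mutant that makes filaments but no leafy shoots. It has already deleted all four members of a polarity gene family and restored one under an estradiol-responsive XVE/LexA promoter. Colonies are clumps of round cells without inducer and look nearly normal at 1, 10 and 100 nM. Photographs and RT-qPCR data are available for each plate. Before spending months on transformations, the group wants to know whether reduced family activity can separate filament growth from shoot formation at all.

First repeat the rescue with closely spaced doses below 1 nM. The existing plates seem to show filaments and shoots returning together, but every intermediate state may lie between zero and the lowest dose tested. In that range, a twofold step can change the developmental outcome.

1. Prepare 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM β-estradiol, plus 1 µM. This starting range rests on one construct in one laboratory, so recentre with twofold steps if necessary.

2. Preculture on about 1 nM, since null tissue may not yield protoplasts. Regenerate protoplasts for two days, then transfer them to the series. Confirm that solvent-only colonies revert to the null form and that wild type is unaffected by the doses.

3. At five days, score cell shape, subapical cell length and caulonema frequency. Move colonies to ammonium-free medium at the same doses and score gametophores at four weeks. Add liquid cultures if possible, because rudimentary shoots may appear there at lower doses.

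4. Compare 5 nM with 1 µM before accepting a plateau. If expression or rescue increases, titrate between 1 nM and 1 µM. Measure expression in poorly growing colonies, since excess can also block development.

5. Rank processes by the lowest dose that restores each. Visibly different colonies may all give RT-qPCR signals near the detection limit.

6. Where transcripts are measurable, calculate the fraction restored as transgene abundance divided by the summed wild-type abundance of all four members. A plateau above one native gene may still fall short of the family total.

A dose window with filaments but no gametophores supports building partial knockouts. It does not specify how many genes to delete, because induced lines and mutants can look alike at different transcript levels. Compare each partial knockout with the series as it becomes available.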